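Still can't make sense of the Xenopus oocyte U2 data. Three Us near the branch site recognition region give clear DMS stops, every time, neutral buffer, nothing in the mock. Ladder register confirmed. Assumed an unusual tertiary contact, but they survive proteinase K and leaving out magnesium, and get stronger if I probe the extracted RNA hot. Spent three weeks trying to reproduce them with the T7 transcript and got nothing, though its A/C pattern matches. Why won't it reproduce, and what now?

My best bet is that these Us are pseudouridines, which cluster in this part of U2 and are absent from your T7 transcript. Surviving deproteinisation, magnesium removal and heat fits a covalent difference. Pseudouridine alone doesn't stop RT, explaining the clean mock, but it can give DMS stops more readily than ordinary U. The mechanism is unsettled and it may not hold in every RNA, so test your sites.

1. Compare the positions with published vertebrate U2 pseudouridines.
2. Map native and T7 RNA, unexposed to DMS, using CMCT, alkaline reversal (pH 10.4, four hours, 37 °C) and primer extension, including minus-CMCT controls. CMCT-dependent stops confined to native RNA indicate pseudouridine.
3. Transcribe with pseudouridine triphosphate replacing UTP and probe hot. Gaining the stops would support the chemistry, and site-specific substitution could confirm it.

If CMCT is negative, try low-dNTP extension for 2′-O-methyls, then mass spectrometry, and reconsider an unusual local environment. Meanwhile, stop refolding the transcript and exclude these positions from structural constraints, but keep them in your profile as possible pseudouridines.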